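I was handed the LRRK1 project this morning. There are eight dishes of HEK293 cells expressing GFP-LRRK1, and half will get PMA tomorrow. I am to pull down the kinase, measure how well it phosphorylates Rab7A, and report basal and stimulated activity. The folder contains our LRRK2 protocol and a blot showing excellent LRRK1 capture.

That blot only tells me the protein arrives. Our protocol uses 1% Triton X-100, which gives normal LRRK1 yields but poor activity, so I could underestimate both values. I'll substitute 0.3% CHAPS and leave Triton out of the washes. Digitonin at 1% would also keep activity nearer recombinant levels, but costs more.

The evidence is slim, so I'll check matched lysates against recombinant enzyme. If I also want cellular phospho-Rab7A, I'll reserve cells for Triton, since either mild detergent would cost me about half my Rab7A.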